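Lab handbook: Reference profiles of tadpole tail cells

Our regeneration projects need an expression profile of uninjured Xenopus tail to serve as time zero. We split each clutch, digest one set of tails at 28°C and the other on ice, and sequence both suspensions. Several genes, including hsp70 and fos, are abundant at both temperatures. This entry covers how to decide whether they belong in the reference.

These counts combine RNA from the living tail with RNA made during digestion. Ice only slows transcription, so both suspensions can acquire heat shock transcripts, and cold can induce additional genes.

1. Digest for 30 minutes in darkness with 10 mM 4-thiouridine, which marks new RNA.
2. Label intact tadpoles equally long and homogenize their tails, to reveal normal turnover.
3. Include an unlabeled digest, to measure background.
4. Alkylate with iodoacetamide and sequence. T-to-C rates exceeding both controls indicate induction.

Evidence on cold digestion is limited, so test both temperatures.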